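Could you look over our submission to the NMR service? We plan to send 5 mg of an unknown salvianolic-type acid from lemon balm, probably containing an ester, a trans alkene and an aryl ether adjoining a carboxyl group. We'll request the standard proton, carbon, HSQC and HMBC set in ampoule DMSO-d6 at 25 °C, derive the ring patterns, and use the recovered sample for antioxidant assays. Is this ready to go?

All four experiments will view the molecule under one set of conditions, and you'll take whatever they omit to be absent. Measurements that share a blind spot can agree and still be wrong. In NMR, motion that is neither fast nor slow on the measurement's timescale can flatten a few resonances, along with their cross-peaks, and spare all the others.

Your class of acid can show just such selective losses in DMSO-d6, perhaps because of shifting conformations or hydrogen bonds, although that hasn't been established. The ether is where I'd look. Its oxymethine and the neighbouring ring proton may both be invisible, and carbon signals can disappear as well. You would draw a ring with one substituent too many, then consume the sample that could have put you right.

Please amend the request, because the initial spectrum tells you only the least number of C–H protons present. Get a formula by high-resolution MS and see whether C–H and exchangeable protons add up to it. If they don't, have the service add a few microlitres of D2O and repeat the proton spectrum, then recount with any new peaks included. Should signals still be missing, ask for HSQC and HMBC at around 328 K. The evidence for these settings is thin, so allow the operator to adjust them. Keep the tube until every atom is accounted for, and derive the ring patterns from the completed count.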